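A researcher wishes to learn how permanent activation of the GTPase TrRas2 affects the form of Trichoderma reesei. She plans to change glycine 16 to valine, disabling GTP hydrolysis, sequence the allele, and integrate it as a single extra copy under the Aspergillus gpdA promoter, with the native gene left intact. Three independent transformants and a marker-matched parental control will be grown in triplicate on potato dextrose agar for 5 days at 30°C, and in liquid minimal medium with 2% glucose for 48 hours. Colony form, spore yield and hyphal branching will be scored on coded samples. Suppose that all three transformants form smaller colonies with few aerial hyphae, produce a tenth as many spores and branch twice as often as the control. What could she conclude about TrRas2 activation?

Let's draw what goes into the fungus and ask what else each piece does. The valine substitution leaves TrRas2 stuck in its GTP-bound state, so it should act dominantly even with the native gene present. The cassette also interrupts whatever DNA it lands in, and transformation and selection can leave their own changes. For those accidents to explain the result, however, we would need three independent transformants to acquire the same defects by chance, which is very unlikely. The matched control covers the marker.

Next we have the gpdA promoter, which supplies extra protein and removes the gene's normal transcriptional timing. Could abundance alone do this? The burden of making one small protein from a single copy is far too slight to cut sporulation tenfold. Extra normal Ras could increase signalling, but it would still depend on exchange factors and be switched off by GTPase-activating proteins, so we would expect a milder effect. Any such effect would also most likely reflect more active TrRas2. Dosage may therefore influence the severity, but it is unlikely to overturn the interpretation. A wild-type copy under the same promoter would measure that contribution.

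Finally, we look at the plates and the harvest. Agar, glucose, temperature and washing are shared between strains, but a smaller colony gives fewer spores simply by covering less area. To explain a tenfold fall, its diameter would have to shrink to about a third, so we should express yield per unit area. Size alone would not explain the doubled branching, and sparse aerial hyphae independently point to altered development.

She can reasonably conclude that expressing permanently active TrRas2 is sufficient to restrict colony expansion, suppress aerial growth, lower spore yield and increase branching under these conditions. That supports a role for TrRas2 signalling in controlling form, although the effect sizes belong to this gpdA-driven construct and could differ at native expression.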